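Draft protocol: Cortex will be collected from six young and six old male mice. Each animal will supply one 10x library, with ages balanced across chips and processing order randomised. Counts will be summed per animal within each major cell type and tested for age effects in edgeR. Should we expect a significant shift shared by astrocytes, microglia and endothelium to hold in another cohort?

Comments: A change common to unrelated cell types resembles a preparation artifact. Cmss1 and Cdk8, for example, can rise throughout one mouse library, which is why they join Gm42418 and Malat1 among subclustering exclusions. To impersonate a condition, though, a library's quirk must line up with that condition, as it inevitably does with one pool per group.

Here each age has six independent, balanced libraries. Individual quirks enter the variation against which age is tested, and aging can affect many cell types at once. A strong, consistent shift should generally hold, so proceed as drafted.

1. Sum counts by animal and cell type.
2. Test age with animals as replicates.
3. Report significant genes, including the shared ones.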